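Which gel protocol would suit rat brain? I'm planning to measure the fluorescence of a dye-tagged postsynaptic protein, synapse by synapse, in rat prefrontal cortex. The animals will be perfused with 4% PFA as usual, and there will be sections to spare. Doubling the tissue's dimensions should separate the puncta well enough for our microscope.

Before adopting a standard protocol with protease or hot SDS, test whether you need that softening at all. The following recipe roughly doubles PFA-fixed mouse brain without it, leaving no visible cracks. Rat needs its own check, especially as labs get different results even in mouse: with more acrylate, crosslinker and anchor, unsoftened brain typically cracks or deforms in water. Don't mix recipes.

Image a spare, then give it an hour in 0.033 mg/ml acryloyl-X in PBS. Shake it for 30 minutes on ice in 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO, all in PBS. Polymerize in a chamber for an hour at 37°C. After trimming and three hour-long washes in pure water, mount it flat and reimage the same landmarks.

If it tears or warps, hold the others and review recipe, fixation and thickness before another pilot. If it is whole, uniformly about twice as wide and measurably bright, expand your rat sections unsoftened.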